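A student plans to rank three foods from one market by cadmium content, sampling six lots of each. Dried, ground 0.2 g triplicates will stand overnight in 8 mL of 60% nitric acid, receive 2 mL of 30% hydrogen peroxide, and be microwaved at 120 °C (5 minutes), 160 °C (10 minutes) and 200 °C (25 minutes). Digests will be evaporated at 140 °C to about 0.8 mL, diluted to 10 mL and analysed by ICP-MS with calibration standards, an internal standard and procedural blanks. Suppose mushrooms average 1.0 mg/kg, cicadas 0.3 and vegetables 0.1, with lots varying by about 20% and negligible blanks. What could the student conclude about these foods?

Your final solutions would contain about 20, 6 and 2 µg/L of cadmium, all comfortably above normal ICP-MS quantification limits. Neighbouring foods differ about threefold, so a bias would have to be both large and specific to one food to change the order.

I considered whether preparation could do that, but the mushrooms or cicadas would have to be mismeasured by a factor of three relative to the next food. Nitric acid and peroxide at 200 °C are ample for 0.2 g, including insect chitin, and cadmium is not volatile from nitric acid at 140 °C, especially as you stop short of dryness. Leftover salts, carbon and acid might shift the signal by roughly 10 to 20%, and the internal standard should correct most of that.

Molybdenum oxide can also overlap the cadmium masses. However, at roughly 1 mg/kg of molybdenum and oxide formation of 1% or less, it would add only about 0.01 mg/kg at most, against a smallest gap of 0.2 mg/kg.

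The student can conclude that, for these foods from this market, cadmium ranks mushrooms above cicadas above vegetables, at about 10:3:1 by dry weight. With six lots and 20% variation, each mean has a standard error near 8%, so the differences are clear. Comparing dietary intake or checking fresh-weight limits would also need moisture contents and, for intake, portion sizes.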